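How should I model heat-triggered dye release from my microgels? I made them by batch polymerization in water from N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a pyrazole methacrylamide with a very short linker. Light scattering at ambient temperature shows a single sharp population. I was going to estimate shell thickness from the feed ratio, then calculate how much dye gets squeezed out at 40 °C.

Verify that the particles contain VCL before modeling release. Check purified, dried material for poly(VCL) by proton NMR, and see whether the dispersed particles shrink between 20 and 50 °C. A quick-reacting comonomer with hydrophobic groups so near the chain can exclude VCL at your loading. You would still get a sharp population, but of almost pure comonomer, with no shell to squeeze anything out. If both checks are negative, remake them with a long-spacer methacrylate, which should incorporate as fed. Dosing your current comonomer three minutes after initiation helps, though some enrichment persists.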